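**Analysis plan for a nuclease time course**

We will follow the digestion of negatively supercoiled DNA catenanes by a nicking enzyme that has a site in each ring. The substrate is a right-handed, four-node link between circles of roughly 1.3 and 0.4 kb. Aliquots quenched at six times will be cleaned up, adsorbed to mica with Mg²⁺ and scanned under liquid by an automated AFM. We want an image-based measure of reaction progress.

Track the clustered fraction, counting untraceable molecules too, and expect it to rise with nicking. Openness would mislead because this deposition removes most plectonemic crossings. Right-handed linking induces a positive loop that bunches nicked molecules, while negative supercoiling opposes it.

First confirm that supercoiled unlinked plasmids retain few crossings relative to their expected number, using nicked plasmids as the baseline. Then plot clustered molecules divided by all catenanes against time. Evidence for this reversal covers only one geometry with Mg²⁺, so verify both endpoints on a gel.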